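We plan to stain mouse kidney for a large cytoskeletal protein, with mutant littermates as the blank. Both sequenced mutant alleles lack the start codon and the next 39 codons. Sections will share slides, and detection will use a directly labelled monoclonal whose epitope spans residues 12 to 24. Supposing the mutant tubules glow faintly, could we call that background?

Uneven staining between slides is the usual concern, but here the genotypes share each slide.

A small lesion is being trusted to provide a zero, and partly disabled systems often keep some output. For that to spoil a blank, the surviving product must be visible to the assay. Edits at a start codon can leave up to roughly a tenth of normal protein, probably made from a later ATG, and antibodies against the retained portion can detect it.

This antibody, however, binds a stretch whose codons have been removed. Wherever translation might restart, no product could carry that epitope, so the glow cannot be specific staining of residual protein.

Call it background. Image both genotypes at the same unsaturated settings, and subtract the mean mutant intensity from the wild-type readings in matching tubules.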